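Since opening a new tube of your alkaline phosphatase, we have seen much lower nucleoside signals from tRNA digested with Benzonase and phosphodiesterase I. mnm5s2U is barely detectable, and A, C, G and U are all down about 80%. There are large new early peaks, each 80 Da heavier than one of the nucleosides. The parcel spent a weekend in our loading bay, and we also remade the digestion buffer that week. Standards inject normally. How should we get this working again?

The phosphatase step is failing. Peaks that elute early and are 80 Da heavier are almost certainly nucleoside monophosphates, so Benzonase and phosphodiesterase are working, and your samples should be recoverable.

I would suspect the new buffer slightly ahead of the tube, because alkaline phosphatase usually tolerates a weekend at room temperature. Phosphate inhibits it, EDTA strips its metals, and low pH slows it sharply. A hot loading bay could still have damaged it, particularly if it is a heat-labile type. Also compare the units per microliter on the old and new labels, in case you are simply adding less.

The quickest way to tell is to test the new tube in both your remade buffer and the supplied reaction buffer, alongside an old or borrowed phosphatase if possible. Use about 1 mM p-nitrophenyl phosphate and look for yellow color within 15 minutes, or use AMP and follow adenosine by LC. Include a blank without enzyme. If the new tube works only in the supplied buffer, remake yours. If it fails in both while the other enzyme works, send us the lot number and result so we can look into a replacement. If it works in both, increase the dose.

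A good starting buffer is 50 mM Tris-HCl at pH 8 with 1 to 2 mM magnesium chloride, free of phosphate and EDTA. Use about 1 to 2 U of calf intestinal phosphatase per 10 µg of tRNA, or the recommended amount for your type, for 2 to 3 hours at 37 °C.

To rescue existing digests, add working phosphatase and incubate for another 1 to 2 hours, first exchanging to fresh conditions by diluting into good buffer if yours was at fault. Try one aliquot and confirm that the early peaks vanish and mnm5s2U returns. Avoid overnight incubation, since thiolated nucleosides can degrade, and redigest fresh RNA if recovery stays low. Don't rescale the affected runs, because nucleotides are dephosphorylated at different rates.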